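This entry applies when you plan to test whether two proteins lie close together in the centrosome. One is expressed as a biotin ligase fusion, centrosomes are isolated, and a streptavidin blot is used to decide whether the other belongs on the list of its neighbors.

Ranking bands by darkness can lose real neighbors. In isolated Dictyostelium centrosomes, γ-tubulin stays pale even when fused to BirA*, while that fusion labels CDK5RAP2 heavily. Other proteins need their own test.

1. Move the same ligase onto any faint expected partner, because labeling can be lopsided.
2. Judge that fusion by localization and labeling of neighbors, since its own band may stay weak.
3. Blot both strains beside a ligase-only control to establish background, identifying bands with antibodies.
4. Accept proximity if the correctly localized fusion labels the original bait above background, in a band separate from its own.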